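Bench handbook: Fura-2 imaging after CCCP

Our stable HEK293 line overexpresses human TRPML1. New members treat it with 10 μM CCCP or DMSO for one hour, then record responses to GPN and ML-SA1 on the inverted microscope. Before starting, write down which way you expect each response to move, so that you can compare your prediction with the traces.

1. Predict less GPN signal and more ML-SA1 signal. CCCP-induced oxidants keep TRPML1 opening, and easier opening can outweigh partial drainage despite overexpression.
2. Use submaximal ML-SA1, because saturation can conceal the gain.
3. Image each probe on its own sister coverslip in Ca²⁺-free buffer with 1 mM EGTA, to exclude influx and prior emptying.
4. Divide baseline-subtracted CCCP peaks by DMSO peaks for both probes, since content alone cannot predict release speed. GPN below one with ML-SA1 above one suggests tonic activity.
5. Confirm by endolysosomal patch clamp, because the leak is only inferred.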